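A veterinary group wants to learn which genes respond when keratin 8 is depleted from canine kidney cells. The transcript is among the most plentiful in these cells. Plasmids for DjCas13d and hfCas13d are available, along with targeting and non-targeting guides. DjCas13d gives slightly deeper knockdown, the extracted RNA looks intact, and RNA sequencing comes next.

Target binding activates Cas13d, which then also cuts bystander RNAs. More target therefore means more bystander cutting, so measured changes combine biology with an abundance-dependent artifact. Non-targeting guides activate nothing and cannot subtract it. DjCas13d can shift hundreds of genes this way while rRNA looks intact, whereas hfCas13d usually gives similar knockdown with far fewer changes.

It follows that abundance should decide. For transcripts in the top 5%, including this keratin, use hfCas13d. Results differ between labs, so check first whether targeting dims an untargeted, co-expressed fluorescent reporter.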